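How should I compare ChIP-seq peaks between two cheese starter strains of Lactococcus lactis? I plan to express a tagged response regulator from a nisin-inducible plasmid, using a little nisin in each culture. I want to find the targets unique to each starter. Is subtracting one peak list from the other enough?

Run both starters at two nisin doses. For inducible CovR in group B Streptococcus, one low dose can make common sites appear unique. Check for that in Lactococcus, as results on phosphorylation and binding vary among labs.

Measure abundance by Western and phosphorylation by Phos-tag. Either could underlie a gap, as could ChIP recovery, and phosphorylation differences can mask sites in either starter. Compare each site's enrichment, separating promoter from non-promoter sites. Before calling any unique, inspect sequence and phosphorylation. Score those passing one cutoff in both starters, at either dose, as shared.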